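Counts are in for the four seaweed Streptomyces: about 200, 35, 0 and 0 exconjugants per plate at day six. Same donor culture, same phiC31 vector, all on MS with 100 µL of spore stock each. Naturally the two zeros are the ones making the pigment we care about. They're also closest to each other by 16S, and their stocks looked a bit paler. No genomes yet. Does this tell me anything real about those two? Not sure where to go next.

Not yet. The donor clearly works, and two relatives could share a restriction barrier or a poor attB site, but paler stocks may simply contain fewer spores. Equal volumes aren't equal inputs, and a fiftyfold drop would turn your 35 into less than one colony. Related strains could also just share poor sporulation, so I wouldn't blame the pigment.

Start by plating dilutions of all four stocks, before and after any heat shock, and check for spores under the microscope. Spot them on nalidixic acid alone too, if that's your counterselection. Keep the original plates until day fourteen in case these two are slow. Restreak any shiny, nonsporulating colonies on selective agar without added magnesium, which can make exconjugants resemble contaminants.

If counts are low, try sporulating them on MS, casein starch or oatmeal agar with 2 to 3% sea salts, or mate young, fragmented mycelium without heating. Repeat with about 10⁸ viable spores on both MS and casein starch agar, since a strain can grow on MS yet give no exconjugants there. Start at 10 mM MgCl₂, then try 40 mM and overlays at 16 and 24 hours, with your best strain as the control. Leave one plate of each medium without an overlay to check that each recipient grows alongside the donor.

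Zeros on both media at matched counts would suggest a real barrier. I'd then try a phiBT1 vector and a replicating one such as pKC1139, from both a nonmethylating donor and S17-1, which can work better if the recipient accepts methylated DNA. Success with either vector, where yours fails from the same donor, points to phiC31 integration, while failure with both suggests restriction or poor transfer and makes sequencing those two worthwhile.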